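Dear student,

At a glance, a poor yield from coupling a reactive sugar in pyridine suggests a sluggish reaction. Actually the solvent, present in enormous excess, can attack the activated sugar and turn it into an unwanted salt.

Similarly, a flat signal in one fluorescent enzyme assay suggests an idle enzyme. Yet the solvent DMSO, by weight of numbers, has already pushed the reporting dye from its holder. Neither solvent stays in the background. Now consider your project.

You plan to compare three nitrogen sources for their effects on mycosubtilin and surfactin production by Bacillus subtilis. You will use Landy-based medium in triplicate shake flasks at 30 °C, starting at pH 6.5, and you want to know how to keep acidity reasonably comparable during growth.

You too will need an auxiliary substance in bulk, where its small side effects can add up. Yours is a buffer, acting on living cells, so the solvents' chemistry cannot choose it for you. A suppressive one could make all three nitrogen sources look poor.

MES is the tempting choice, but at 100 mM it can reduce mycosubtilin about sixfold against MOPS, at least in one strain in Landy medium. Use 100 mM MOPS alone, put up with slightly more drift, and record pH for each nitrogen source. Compare production every 12 hours through at least 72, because surfactin may surge after two days and mycosubtilin may slip from its peak.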